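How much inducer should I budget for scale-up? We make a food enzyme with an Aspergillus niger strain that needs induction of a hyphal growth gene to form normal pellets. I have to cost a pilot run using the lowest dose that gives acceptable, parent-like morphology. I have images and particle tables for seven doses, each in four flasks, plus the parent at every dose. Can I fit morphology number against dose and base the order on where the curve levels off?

That could make you order too little, because the curve can be level while the pellets are still improving.

Morphology number is 2√A × S / (√π × D × AR), where A is area, S is solidity, D is maximum diameter and AR is aspect ratio. For ellipse-like objects it simplifies to about (S/AR)^1.5. Size drops out, and matching percentage declines in S and AR cancel. Partial induction can cause just that: pellets grow bigger and rounder, while islands of normal hyphae make a formerly smooth border shaggy.

Choose the dose this way instead.

1. Give diameter, area, AR, S and morphology number their own dose plots, with one point per flask and the parent alongside.
2. View the outlines and choose area thresholds separating debris, dispersed mycelium and pellets. Exclude mats or dilute and reimage. Compute the pelleted percentage as 100 × pellet area / total fungal area.
3. Find the difference from the equally dosed parent for every measurement, and compare successive doses. Base intervals on flasks.
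4. Put pellets under the microscope wherever the measurements conflict. Take most care here, since falling solidity may be healthy growth, breakage or a segmentation fault, and the table cannot tell you which.
5. Rank on the differences in diameter, AR and pelleted percentage. Area adds little to diameter. Leave solidity out, including from any combined distance, unless the images show that it follows recovery. Record ties, conflicts and residual faults, such as full-sized pellets that remain elongated.
6. See whether young hyphae on agar give the same order for length and length per branch.

Then take the lowest dose whose three differences are all within your process tolerances, and multiply that concentration by the total culture volume.

The evidence for this cancellation is narrow, covering one gene in shake flasks, and its cause was judged by eye. Step 4 tests it for your strain. If S and AR turn out not to work against each other, morphology number remains a handy shape summary.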